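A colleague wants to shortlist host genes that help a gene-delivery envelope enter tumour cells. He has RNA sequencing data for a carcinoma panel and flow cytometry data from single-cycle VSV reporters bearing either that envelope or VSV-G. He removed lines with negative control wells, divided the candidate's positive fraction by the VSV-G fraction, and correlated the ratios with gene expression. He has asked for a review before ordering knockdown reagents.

The entry scores need rebuilding before anything is ordered. VSV-G has its own entry requirements, and a line that fails them may still admit the candidate efficiently. The filter may therefore have removed informative positives. Among the remaining lines, a tenfold deficit in VSV-G entry raises the ratio tenfold, so genes associated with resistance to the control could top the shortlist.

1. Restore the excluded lines and test every envelope on each. With just one candidate, add a broadly active control that uses a different receptor from VSV-G, on the same core.
2. Set each line's detection threshold from replicate wells given dose-matched envelope-free particles.
3. Retain every line where any envelope, including the candidate, reproducibly passes that threshold. The core functions in those cells, so failures of other validated stocks point to entry.
4. Read negatives again at about 72 hours. Leave lines that remain negative for everything out of the correlation and label them unresolved. Locating their block takes an independent entry assay.
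5. Repeat saturated wells at a tenfold lower dose, diluting further if necessary.
6. With equal cell numbers, convert each positive fraction p to m = −ln(1 − p). Calculate T = (m − m_background)/v, where v is stock volume. Score log10(T_line/T_reference), using the same stock on a fixed susceptible line, and record undetected entry as an upper bound.
7. Where only one envelope works, confirm specificity with a blocking antibody or, if its receptor is known, a knockdown.
8. Redo the expression analysis with a method that accommodates upper bounds. Analyse VSV-G separately, since genes tracking both envelopes may affect the shared core.

Support for this approach comes from a few resistant lines and replicating VSV, with entry blocks inferred, and the formula is an untested convention. He should confirm the restored positives in fresh cultures and see how much the shortlist changes.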